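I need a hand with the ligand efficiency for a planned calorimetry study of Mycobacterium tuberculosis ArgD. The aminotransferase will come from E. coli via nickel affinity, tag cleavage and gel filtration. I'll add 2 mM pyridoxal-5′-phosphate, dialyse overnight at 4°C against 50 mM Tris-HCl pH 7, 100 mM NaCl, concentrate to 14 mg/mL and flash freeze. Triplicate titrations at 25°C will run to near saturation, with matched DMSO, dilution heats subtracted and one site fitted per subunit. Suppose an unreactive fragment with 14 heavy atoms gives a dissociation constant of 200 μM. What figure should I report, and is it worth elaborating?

Report a ligand efficiency of about 0.36 kcal/mol per heavy atom, and yes, the fragment is worth elaborating.

At 25°C, RT is 0.592 kcal/mol. With a 1 M standard state, ΔG° = RT ln(Kd) = 0.592 × ln(0.0002), or about −5.05 kcal/mol. Dividing its magnitude by 14 gives 0.36 kcal/mol (1.5 kJ/mol) per heavy atom, comfortably above the usual benchmark of 0.3. A twofold error in Kd would move that by only 0.03, so the decision would survive ordinary fitting uncertainty.

Could overnight dialysis leave you measuring binding to enzyme without its cofactor? That would require PLP to escape readily, but aminotransferases hold it as a Schiff base with an active-site lysine, with further contacts around its phosphate and ring. After loading at 2 mM, cold dialysis should mainly remove the excess. Tris is mostly protonated at pH 7, and there is no amino acid substrate to convert PLP to the more easily lost pyridoxamine form. You can reasonably treat the preparation as holoenzyme.

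Quote the efficiency with the Kd, the spread of the triplicates, the temperature and the buffer. Then test close analogues and seek a bound structure to choose where to grow the molecule. To maintain this efficiency, each added heavy atom needs to improve affinity roughly 1.8-fold, which would put a 20-atom compound near 5 μM.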